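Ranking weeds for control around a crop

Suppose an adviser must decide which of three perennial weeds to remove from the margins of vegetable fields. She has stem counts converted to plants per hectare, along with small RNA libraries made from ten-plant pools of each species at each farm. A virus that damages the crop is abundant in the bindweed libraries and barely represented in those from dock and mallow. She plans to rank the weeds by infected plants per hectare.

The ranking rests on one product: infected plants per hectare = plant density × prevalence. Read counts cannot supply the second term. They reflect host silencing as well as virus abundance, so dock could be infected throughout and still look negative after deep sequencing. Bindweed's signal sets no detection threshold for dock, or even for bindweed on another farm. Entering zeros could remove the largest reservoir from consideration.

Screen every species and farm pool by RT-PCR, whatever its library showed. Use primers checked against local contigs, include positive and negative controls, sequence the products, and re-extract unexpected positives. Then test the saved extract of each plant in the pools that amplify. Calculate prevalence as positives over plants tested, with a binomial interval, and multiply the estimate and its limits by density. These limits omit any uncertainty in density.

A weed with sequencing data alone must remain unranked. Too little is known about miss rates across hosts to adjust its figures, so only direct testing will do. Whether infected weeds actually pass virus to the crop requires separate evidence.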